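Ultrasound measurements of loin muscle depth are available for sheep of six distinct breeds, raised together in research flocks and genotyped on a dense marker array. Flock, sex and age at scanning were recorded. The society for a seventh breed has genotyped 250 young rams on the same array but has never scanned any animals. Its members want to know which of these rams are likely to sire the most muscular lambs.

Use genomic BLUP with the intercept as its only fixed effect, and judge any alternative by leaving out whole breeds. The reasoning starts with how muscle depth is inherited.

1. Each record combines environment with many small allele effects. Adjust for flock, sex and age while preserving breed differences, which the shared flocks allow. This leaves y = μ + Xa + e, where X contains centered allele counts and a contains their effects.

2. Assume those effects are independent with a common variance. Breeding values u = Xa then have covariance Gσ², where G = XX′ / [2Σp(1 − p)] and p is each marker's pooled allele frequency. Build G across all seven breeds.

3. Notice that u already includes breed differences arising from allele frequencies. A fixed breed factor would remove their contribution to estimating a, even for alleles that vary among the rams. Fixed principal components would receive unshrunk slopes, which are unreliable along axes with little training variation. These are plausible reasons why, in highly structured data, a factor usually costs some hundredths of correlation and components occasionally cost tenths.

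4. Estimate the variances by restricted maximum likelihood and μ by generalized least squares. With s denoting scanned sheep, r the rams, and λ the residual variance divided by σ², calculate û_r = G_rs(G_ss + λI)⁻¹(y − μ). Rank the rams on û_r.

5. Check the choice, since results vary across research groups and may differ in sheep. Withhold each scanned breed, refit every candidate model, and correlate predictions with adjusted depths within that breed. Inspect the largest loss alongside the average, and abandon the default only for consistent gains. Random cross-validation leaves breedmates in training and can make the models look interchangeable.

6. Subtract the leading components from G, each being its eigenvalue times its eigenvector's outer product. If few relationships remain between rams and scanned sheep, tell the society that the ranking is especially uncertain.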